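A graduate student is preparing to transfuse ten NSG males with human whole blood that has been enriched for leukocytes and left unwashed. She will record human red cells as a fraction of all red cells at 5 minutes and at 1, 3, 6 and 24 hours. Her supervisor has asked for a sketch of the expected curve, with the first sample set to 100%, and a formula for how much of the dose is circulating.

Each measurement arises from a dose divided among three places: the bloodstream, temporary holding sites in tissue, and permanent removal. A bleed sees only the first.

Call the held fraction S(t) and the destroyed fraction D(t). The circulating fraction is F(t) = 1 − S(t) − D(t), and the normalized curve is approximately N(t) = 100 × F(t)/F(5 min).

Reading N as survival assumes that F(5 min) equals one. In fact, human cells are being sequestered within the first minutes. If only half are circulating at baseline, N overstates the circulating share twofold throughout.

The equation also gives the shape. N exceeds 100 whenever S has fallen since baseline by more than D has grown. For this product, 5 minutes lies in the trough, so she should sketch a rise above 100% over 2–4 hours, followed by a fall to very little at 24 hours. No opening dip belongs in the sketch, because it happens before her first point.

To obtain F itself, she needs a reference that stays in the blood. If H human cells and T tracer cells are injected, their ratio starts at Q₀ = H/T and becomes Q(t) = H × F(t)/T. Hence F(t) = Q(t)/Q₀, with no need to know blood volume. She should proceed as follows.

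1. Match body weights and doses, at about one billion cells in 200 µl, because clearance appears saturable.
2. Add about 20 µl of washed mouse red cells with verified fluorescence, and measure Q₀.
3. Map the trough in a pilot with frequent samples from 1 minute, then fix the baseline time, ideally at 2–3 minutes.
4. Report F together with raw frequencies and N.
5. Test any fitted half-life against the observed 50% crossing.

Release from tissue is an inference from limited evidence. A stable tracer during the rise would support it over sampling error.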